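A tiny bead pressed into an excised artery meets a sugary coat in some places and none that it can detect in others. Fit every site as coated, and the bare ones return a short coat on a stiff cell, so lost coverage resembles thinning. An imposed description passes its error to whatever is estimated.

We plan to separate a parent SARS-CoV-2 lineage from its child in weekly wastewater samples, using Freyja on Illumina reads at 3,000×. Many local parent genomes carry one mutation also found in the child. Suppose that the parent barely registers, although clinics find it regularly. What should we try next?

This fit also imposes one description on a varied population, and can accommodate exceptions only by distorting its estimates.

| | Artery | Wastewater |
|---|---|---|
| Imposed | A coat everywhere | One barcode per lineage |
| Exception | Bare sites | Parents sharing a child mutation |
| False impression | A thinning coat | A vanishing parent |

Circulating genomes differ from their lineage's root, so barcodes can credit them to a neighbour. More reads won't repair this, and bootstraps won't reveal it. Reanalyse the existing reads with WEPP, which selects individual genomes, or haplotypes, from a complete mutation-annotated tree covering the sampling period. Fit their proportions first, and only then sum them into parent and child.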